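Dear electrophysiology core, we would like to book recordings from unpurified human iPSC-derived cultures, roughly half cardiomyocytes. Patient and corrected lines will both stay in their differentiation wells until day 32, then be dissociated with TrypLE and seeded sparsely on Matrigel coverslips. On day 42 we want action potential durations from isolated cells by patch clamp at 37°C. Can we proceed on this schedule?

Thank you for including the dissociation day. We always check it, since what cells went through before reaching our rigs can still show in the recordings. Mixed cultures taken apart later than about day 20 often fail to knit back into an evenly conducting layer. For optical mapping, we therefore ask users to replate on days 12-18 and leave the cells in place for ten days or more.

That difficulty arises when an impulse has to travel between neighbours. You will record from isolated cells, and single-cell assays do not need the early window. Please keep day 32 for both lines and bring the coverslips on day 42.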